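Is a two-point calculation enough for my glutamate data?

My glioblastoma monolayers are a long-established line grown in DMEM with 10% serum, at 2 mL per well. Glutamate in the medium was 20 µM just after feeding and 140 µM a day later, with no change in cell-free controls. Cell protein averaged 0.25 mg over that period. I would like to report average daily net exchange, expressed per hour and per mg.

Two points give a misleading rate when glutamate runs out between them. That can happen with patient-derived monolayers in serum-free physiological medium, which may clear its 100 µM within about 3 hours, so the next day's sample only reflects supply. Findings vary by lab, which makes the endpoint worth checking.

Your serum-grown cells accumulated glutamate in the medium, so exhaustion does not apply. Go ahead and multiply the 120 µM rise by 2 mL, then divide by 24 hours and 0.25 mg. Average net release is 40 nmol per hour per mg.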